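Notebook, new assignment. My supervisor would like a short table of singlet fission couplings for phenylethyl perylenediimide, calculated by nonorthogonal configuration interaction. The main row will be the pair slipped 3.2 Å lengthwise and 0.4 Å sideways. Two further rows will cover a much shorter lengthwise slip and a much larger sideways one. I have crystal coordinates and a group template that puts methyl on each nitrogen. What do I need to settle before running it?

A trimmed perylenediimide can have the right excitation energies and the wrong fission coupling. For my main row, replacing phenylethyl with methyl or hydrogen leaves the energies nearly untouched and only about three fifths of the coupling. That rules out the template as written. Running hydrogen alongside it would merely give me two low numbers.

Ethyl comes within about a tenth of the full chain in that packing, so it is my minimum there. I can't take the same accuracy for granted in the other rows. At those sorts of slip, exchanging hydrogen for ethyl moves couplings by roughly 10 meV or less, which sounds harmless but can halve a weak one. Nor can I scale the whole table, because the effect varies with packing.

First, I'll agree an acceptable error with my supervisor. Then I'll make ethyl and phenylethyl versions of the main pair, with the ethyls following the crystal's chain direction. Both get the same slips, the same spacing and the monomer preparation intended for the table.

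Next, I'll run the two at one level. The monomer ingredients are CASSCF(8,8) ground, excited singlet, triplet, cation and anion states. In the nonorthogonal configuration interaction step, both the singlet and the triplet pair must have charge-transfer configurations mixed in.

If ethyl meets our target, it stays. If we need something tighter, I'll retain more chain until the couplings agree. I'll then make the same comparison for each of the other rows.

Should the table be used for rates, I'll add ΔE, the triplet-pair energy minus the singlet energy, and use V² exp(−ΔE/2kT), with V the coupling. Several hundredths of an electronvolt added to ΔE can neutralise a near doubling of V at room temperature.

I'm changing the template to ethyl, and I'll rank only rows separated by more than their trimming errors.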